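Aligning short DNA reads to a reference is meant to reveal which parts of a gene have extra copies. If a copy's introns, its noncoding interruptions, have diverged too far, their reads fail to align. A complete duplicate then appears shorter than it is, and seemingly lacks introns.

PCR screening for a marker gene is meant to pick out Listeria isolates of one lineage. Some true members lack that gene, probably because mobile DNA has deleted it, so discarding negatives loses real matches. Both methods confuse "not recognised" with "not there". One loses length, and the other loses numbers.

**Exercise**

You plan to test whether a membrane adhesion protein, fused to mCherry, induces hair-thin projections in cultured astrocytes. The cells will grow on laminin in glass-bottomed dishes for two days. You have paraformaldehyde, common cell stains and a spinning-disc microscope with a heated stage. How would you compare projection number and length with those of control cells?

**Solution**

The comparison spans native projections and induced ones that may be built differently. A stain, like the aligner or the PCR, could register only the familiar class. Unstained tips would resemble the lost introns, and wholly unstained projections the discarded isolates. Both errors would make the protein seem less active.

DiI-C18 can fail in this way on thin tubules induced by the membrane protein M6a, even when all groups are stained alike. Whether it would here is untested.

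Use mCherry for tracing, with a control that carries mCherry on a non-tubulating surface protein. If you want a shared stain, try 5 µM NBD-C6-sphingomyelin in PBS for 1–3 hours after fixation. Divide stained counts and lengths by tagged ones, and reject the stain if either ratio falls below one by more than your repeat-tracing error. Those ratios cannot expose fixation losses, which affect both channels. Compare tag counts and lengths before and after fixing each group, and switch to live imaging if either decreases.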